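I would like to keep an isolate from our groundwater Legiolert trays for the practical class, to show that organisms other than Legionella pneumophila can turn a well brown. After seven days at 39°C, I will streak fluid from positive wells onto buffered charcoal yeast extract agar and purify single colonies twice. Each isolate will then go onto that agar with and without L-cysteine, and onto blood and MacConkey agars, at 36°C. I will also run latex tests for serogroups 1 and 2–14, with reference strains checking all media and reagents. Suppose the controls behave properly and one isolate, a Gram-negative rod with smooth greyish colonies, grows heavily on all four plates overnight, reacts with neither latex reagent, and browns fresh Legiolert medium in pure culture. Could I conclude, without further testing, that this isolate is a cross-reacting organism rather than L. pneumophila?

The most telling plates are the ones on which Legionella pneumophila should fail. It needs added L-cysteine, does not grow on ordinary blood or MacConkey agar, and usually takes about three days to form colonies even on its preferred medium. Heavy overnight growth on all four plates contradicts both its nutrition and its pace. Greyish colonies and Gram-negative rods fit many organisms, so they count for little either way.

Nutrients carried over with an inoculum can allow a faint film of Legionella on cysteine-free agar, but they could not support heavy growth, least of all on MacConkey. A wrongly prepared batch is excluded by your reference strains. The negative latex tests would be weak evidence alone, because the reagents do not cover every strain, but here they only need to agree with a much stronger result.

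Might the isolate be a fast grower with a little L. pneumophila hidden inside it, the passenger doing the browning? That matters because the original well could have held both. However, the passenger would have had to travel through two successive single-colony purifications beside an organism that forms colonies much sooner. That is a remote possibility, and nothing in your results points to it. Meanwhile, there is nothing surprising about another water bacterium tolerating a selective medium and producing a brown colour. Your reinoculation shows that the purified organism does so, which answers the worry that you merely picked a bystander from the well.

You would still not know its species, or whether the original well also contained L. pneumophila, so the isolate cannot clear the groundwater. Neither point is needed for the lesson you want to teach.

On those results I would conclude, with high confidence and no further testing, that you have a cross-reacting organism. Keep it labelled as an unidentified non-Legionella Gram-negative rod, and handle it at containment level 2 with sealed trays for the class, since groundwater organisms that grow like this include opportunistic pathogens.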